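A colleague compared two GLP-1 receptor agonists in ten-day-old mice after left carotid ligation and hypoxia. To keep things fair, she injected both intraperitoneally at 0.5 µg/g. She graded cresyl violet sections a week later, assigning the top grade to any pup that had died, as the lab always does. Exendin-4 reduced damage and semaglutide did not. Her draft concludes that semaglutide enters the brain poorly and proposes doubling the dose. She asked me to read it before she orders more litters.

I would hold off on both the conclusion and the higher dose. Equal doses need not be equally tolerable. In injured pups, this much semaglutide can cause rapid hypoglycaemia lasting at least a day, with deaths, although exendin-4 does not. A brain short of glucose suffers more damage, and top grades for dead pups push the mean up further. The draft should show deaths per group and survivors' grades alongside the overall result.

The essential addition is blood glucose, measured in injured pups on each drug and vehicle at baseline, 30 minutes, 2 hours and 24 hours. If it drops, she should feed 2 mg/g glucose and recheck to see whether more is needed. The new litters should receive vehicle, the original semaglutide dose or a single 0.25 µg/g dose, each with and without glucose. Masking remains probable rather than proven, but protection at the original dose with glucose, relative to supplemented vehicle, would support it.

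Her histology cannot establish poor penetration. Both drugs can raise brain cAMP within half an hour in uninjured pups, so she should check that indirect marker before making the claim.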